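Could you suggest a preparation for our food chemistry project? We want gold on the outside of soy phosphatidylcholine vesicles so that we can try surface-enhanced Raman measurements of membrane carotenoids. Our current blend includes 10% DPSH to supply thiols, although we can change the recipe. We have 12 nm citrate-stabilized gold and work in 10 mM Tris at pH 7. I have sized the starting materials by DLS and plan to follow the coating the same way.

The usual approach is to stir everything together and trust sulfur's affinity for gold. However, that bond needs contact, and DPSH's negatively charged phosphate repels citrate-coated particles in such dilute buffer.

Reverse the membrane charge first. Keep the DPSH and replace enough soy lipid to give about 25% cationic DOTAP by mass. That proportion is only a starting point for soy membranes, so confirm a positive zeta potential. Then stir with gold for two hours. Proceed to Raman measurements once DLS shows a single narrow population whose Z-average has grown by roughly two gold diameters.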